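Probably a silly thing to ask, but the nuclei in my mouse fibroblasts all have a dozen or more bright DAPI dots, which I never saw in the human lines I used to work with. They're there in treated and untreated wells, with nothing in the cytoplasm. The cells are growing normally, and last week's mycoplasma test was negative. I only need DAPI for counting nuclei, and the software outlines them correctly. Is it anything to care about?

No, those dots are normal for mouse cells. They're chromocenters, where the tightly packed DNA next to the centromeres of several chromosomes clusters together. In mice, these regions contain large blocks of AT-rich major satellite repeats, and DAPI prefers AT-rich DNA, so they light up strongly. Human cells have their satellite DNA arranged differently and usually show much smoother staining, which is why you never saw them before.

A dozen or more per nucleus is typical for fibroblasts, and the number and size vary from cell to cell. Mycoplasma would show up as fine specks or threads outside the nucleus, so your clear cytoplasm fits with the negative test.

Since the software is outlining whole nuclei correctly, keep your settings and carry on counting.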